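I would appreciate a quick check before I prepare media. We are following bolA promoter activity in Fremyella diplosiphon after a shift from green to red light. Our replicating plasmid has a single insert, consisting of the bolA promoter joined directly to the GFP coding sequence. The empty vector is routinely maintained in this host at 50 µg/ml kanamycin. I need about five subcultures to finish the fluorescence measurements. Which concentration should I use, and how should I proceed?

Use your usual 50 µg/ml. The vector's dose becomes dangerous when a replicating plasmid strongly expresses a protein that harms cells in excess, as BolA does. Selection then probably favors enough plasmid copies to cause lysis, and the strain may last only at around a tenth of the normal concentration. Your insert contains just the promoter of bolA, and its product is GFP, which is ordinarily well tolerated. Additional copies will supply no BolA coding sequence, so there is no reason to weaken selection or spend weeks titrating it.

Verify the construct in a few independent transformants and grow them under green light, with the empty-vector strain in the same medium. Subculture on your normal schedule. Split each culture, move one half to red light, and leave the other in green.

Sample both halves at matched times and normalize fluorescence to biomass. Subtract the empty-vector background separately for each light condition, because this organism changes its pigments with light color.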